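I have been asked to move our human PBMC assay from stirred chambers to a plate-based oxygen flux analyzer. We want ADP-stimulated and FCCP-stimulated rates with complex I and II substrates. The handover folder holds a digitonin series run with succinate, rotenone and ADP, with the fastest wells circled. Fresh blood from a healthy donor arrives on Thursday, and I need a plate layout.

Those circled wells probably had too much detergent. PBMCs respond biphasically under those conditions, and the peak dose depresses the uncoupled rate (E) before the ADP rate (P) suffers. Underdosing instead keeps ADP out and understates P. I expect the same on plates, though chamber doses may not transfer.

I will give each column its own dose, working downward from the circled one. With full substrates, I will record P, then E at optimized FCCP without oligomycin, subtracting the rotenone and antimycin A residual. I will keep the dose where E/P is closest to 1 with neither rate reduced.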